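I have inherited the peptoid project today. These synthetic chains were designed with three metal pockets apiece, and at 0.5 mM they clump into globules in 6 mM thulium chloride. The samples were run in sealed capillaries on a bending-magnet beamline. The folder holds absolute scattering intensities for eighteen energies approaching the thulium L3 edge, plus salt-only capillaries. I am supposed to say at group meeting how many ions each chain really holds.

Ordinarily I would subtract the salt capillary and fit uniform peptoid–thulium spheres, but that makes every thulium in a globule a bound one. The blank only accounts for salt at its bulk concentration. If more collects between the chains, I could be off by something like a factor of ten.

So I need somewhere else for that metal to go. My lognormal spheres will mix peptoid·Tmₓ, TmCl₃ and water. For each solute, I get n = φdN_A/M from its volume fraction, density and formula mass. Thulium density becomes t = xn₁ + n₂, and electron counts Z give the contrast c = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_water.

I will separate the energy series into nonresonant, cross and resonant curves, then fit them at once as c², ct and t² times one shared sphere function. The number for my slide is x, since t/n₁ would put the salt straight back.

Can x trade off against salt content? It can, so I need its chi-squared profile under different realistic limits. I know of no validation for peptoids, either. I will request ICP-OES and ultraviolet quantification on washed, redispersed pellets, and rely on those if the minimum is shallow.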